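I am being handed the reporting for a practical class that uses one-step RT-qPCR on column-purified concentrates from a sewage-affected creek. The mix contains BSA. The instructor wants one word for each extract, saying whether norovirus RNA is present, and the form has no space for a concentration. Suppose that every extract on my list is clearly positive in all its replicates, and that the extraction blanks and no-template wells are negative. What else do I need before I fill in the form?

My first thought is whether the mix is giving away sensitivity. Norovirus Ct comes down by several cycles with T4 gene 32 protein in at least one column-purified water concentrate, while BSA by itself does little. That matters when a weak sample might be missed, or when someone needs to measure small amounts. In those cases I would try the protein at 25 ng/µL, with the same mix for standards and samples. Since it does not perform alike in every lab, I would run a spiked extract with and without it and keep it only if it helped.

But what could it change here? The question is presence, and every extract on the list is already positive. An earlier Ct would put the same word on the form. There are no negatives to doubt, and nobody will turn these Ct values into copies per litre. Contamination could undermine a positive call, but the clean blanks and no-template wells address that.

I will leave the mix alone, skip the rerun, and enter norovirus RNA as present for each extract.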